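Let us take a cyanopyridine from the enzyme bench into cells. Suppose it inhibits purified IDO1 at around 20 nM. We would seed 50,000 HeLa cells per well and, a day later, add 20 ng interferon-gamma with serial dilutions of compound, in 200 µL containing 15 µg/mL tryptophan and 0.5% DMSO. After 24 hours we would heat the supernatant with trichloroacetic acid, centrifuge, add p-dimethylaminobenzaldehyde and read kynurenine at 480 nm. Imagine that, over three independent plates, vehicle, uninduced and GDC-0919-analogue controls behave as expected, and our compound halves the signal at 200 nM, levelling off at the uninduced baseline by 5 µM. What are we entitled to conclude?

Let's start with what makes the colour. Hot acid converts N-formylkynurenine to kynurenine, whose aromatic amine reacts with the aldehyde. We are therefore measuring accumulated product, and asking what else could lower it.

Could our compound interfere chemically? We supply about 73 µM tryptophan, so a normal signal represents roughly tens of micromolar kynurenine. A compound at 200 nM cannot consume half of that, and the aldehyde is in vast excess. Any colour from the compound would be slight and would raise the reading.

Now suppose it never inhibited cellular IDO1. We would expect a flat curve, unless it harmed the cells or blocked induction. Slower growth is insufficient: these wells are already near confluence, and losing at most one doubling cannot take us to baseline. Killing could, but it would need to remove about half the output at 200 nM and virtually all of it at 5 µM, early enough to prevent accumulation. Blocking interferon signalling would likewise need a second potent activity. Our controls don't exclude either, but nothing points to them, whereas a tenfold shift from a 20 nM enzyme potency is ordinary given permeability, protein binding and different assay conditions.

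We can conclude that the compound suppresses interferon-induced kynurenine production in HeLa cells with an IC50 of about 200 nM, essentially completely by 5 µM, most likely by inhibiting IDO1. That is a cellular potency under these conditions, and a viability reading on the remaining cells would be routine confirmation of the mechanism we assign to it.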